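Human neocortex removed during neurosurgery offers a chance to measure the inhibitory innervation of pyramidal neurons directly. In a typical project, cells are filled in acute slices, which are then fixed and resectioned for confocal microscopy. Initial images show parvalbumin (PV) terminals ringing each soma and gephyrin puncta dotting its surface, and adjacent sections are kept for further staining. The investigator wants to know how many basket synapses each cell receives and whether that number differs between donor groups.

Define each synapse by presynaptic markers and GABA-A receptors, and score gephyrin only afterwards. In mouse neocortex, roughly a fifth to a third of inhibitory synapses on pyramidal somata have no detectable gephyrin. Requiring it lowers the count, favours large boutons and can make a difference in scaffold content look like a difference in innervation. Accepting every touching bouton is no remedy, because some serve neighbouring cells.

Begin by labelling the fill, PV, VGAT and the receptor's α1 subunit, with gephyrin in a fifth channel or a companion series. Reconstruct the soma and, with gephyrin hidden, mark every touching bouton positive for both PV and VGAT. Repeat this at several size cutoffs, since strict ones preferentially exclude boutons without gephyrin.

Next, accept a contact when α1 lies between the bouton and that soma. This confocal criterion needs validation, so shift the receptor channel to estimate chance matches and choose distance limits accordingly. Then inspect every plane through each contact and record gephyrin as detected or undetected. Undetected gephyrin may simply be scarce, and it does not imply a silent synapse.

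Report appositions, receptor-confirmed synapses and the gephyrin-positive fraction for each cell and donor. Do not apply a fixed correction, because the fraction varies with cell and method.

Finally, check the result. As a guide from mice, expect about 0.15 appositions per µm² and gephyrin at about 65–80% of verified synapses. With a confocal intrabody label, more than half of appositions may lack it. Never tune thresholds towards complete colocalisation. Strong gephyrin on nearby dendrites at the same depth argues against failed staining.

These expectations rest on limited evidence, and laboratories report mixed results. Human tissue needs its own calibration, so examine some negative contacts by array tomography or serial electron microscopy before calling any count absolute.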